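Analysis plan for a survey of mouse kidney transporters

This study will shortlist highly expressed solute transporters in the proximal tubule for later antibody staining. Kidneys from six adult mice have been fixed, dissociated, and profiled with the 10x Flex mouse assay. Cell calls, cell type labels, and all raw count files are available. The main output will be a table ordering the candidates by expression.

We will first inspect per-probe means, calculated from the raw probe matrix across all called cells with zeros included. A transporter's probes may differ by two orders of magnitude, so a modest total could simply mean that only one works well.

Probes reaching at least 20% of their gene's top mean will be retained, and their counts will be averaged within each cell before normalization. Because this adjustment is unproven and does not yield absolute abundance, the table will also show default sums. Candidates that rank highly both ways will take priority.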